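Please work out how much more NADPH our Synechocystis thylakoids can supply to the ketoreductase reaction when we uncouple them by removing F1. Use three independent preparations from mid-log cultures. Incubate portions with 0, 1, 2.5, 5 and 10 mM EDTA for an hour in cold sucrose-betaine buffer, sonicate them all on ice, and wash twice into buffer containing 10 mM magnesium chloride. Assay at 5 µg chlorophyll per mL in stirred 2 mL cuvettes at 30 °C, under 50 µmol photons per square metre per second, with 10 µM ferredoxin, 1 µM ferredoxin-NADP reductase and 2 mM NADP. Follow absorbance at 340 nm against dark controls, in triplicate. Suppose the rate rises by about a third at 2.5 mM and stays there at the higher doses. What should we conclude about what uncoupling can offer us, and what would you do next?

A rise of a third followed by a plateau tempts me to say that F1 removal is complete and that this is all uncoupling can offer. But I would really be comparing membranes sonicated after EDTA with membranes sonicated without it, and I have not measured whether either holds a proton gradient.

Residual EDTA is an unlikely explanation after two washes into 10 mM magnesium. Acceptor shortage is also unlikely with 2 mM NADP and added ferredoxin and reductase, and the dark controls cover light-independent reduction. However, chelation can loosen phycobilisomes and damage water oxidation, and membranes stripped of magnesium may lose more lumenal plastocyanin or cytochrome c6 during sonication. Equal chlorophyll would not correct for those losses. Could a flat response be hiding two effects that both grow with dose? At 50 µmol photons per square metre per second, the rate should depend strongly on antenna size. If each increase in EDTA removes more F1 and also more phycobilisomes, the gain from uncoupling could be spent on poorer light capture. The plateau therefore cannot show that either process has finished. Antenna loss can be told apart from damaged water oxidation, because returning the antennae should repair only the former.

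I would report the extra third as the net effect of this treatment, which may fall well short of the benefit of uncoupling, and leave the dose undecided. Next I would incubate all five portions with enough purified phycobilisomes to give their maximum rates, pellet away the unbound material, and repeat the assay. The reconstituted zero-EDTA portion with FCCP will serve as the fully uncoupled reference. I would adopt a dose that approaches it, and read any remaining shortfall as possible incomplete stripping or other damage.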